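An immunologist might assume that beads bearing a malaria parasite's coat protein reveal how much antibody is needed to get the parasite engulfed. In fact, white cells can take up live parasites at far lower doses, possibly because the dense natural coat captures antibody better. A component tested away from its usual surroundings can understate what it does among them.

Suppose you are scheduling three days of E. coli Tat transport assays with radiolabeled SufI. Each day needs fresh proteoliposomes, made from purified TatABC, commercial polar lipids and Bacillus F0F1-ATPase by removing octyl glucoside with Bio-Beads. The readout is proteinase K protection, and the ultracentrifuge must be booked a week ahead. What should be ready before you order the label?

These vesicles are also a stripped-down copy of a biological surface, and lack whatever contacts the discarded material provided. Purified TatABC corresponds to the protein on the bead, and the inner membrane to the parasite's coat. Unlike beads, which work at higher doses, the vesicles need a specific missing ingredient, and all three days would yield blanks.

That ingredient is the glycolipid MPIase. Octyl glucoside is compatible with transport, but neither commercial lipids nor crude extracts can be relied on for MPIase.

1. Obtain purified E. coli MPIase before fixing dates.
2. Prepare donor liposomes with MPIase and dioleoylglycerol, each at about 25% of phospholipid.
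3. Allow time to mix proteoliposomes and donors 4:1, giving 5% each, then freeze, thaw and sonicate three times and extrude through 0.4 µm pores.
4. Score protected precursor-sized SufI, since cleavage may not occur.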